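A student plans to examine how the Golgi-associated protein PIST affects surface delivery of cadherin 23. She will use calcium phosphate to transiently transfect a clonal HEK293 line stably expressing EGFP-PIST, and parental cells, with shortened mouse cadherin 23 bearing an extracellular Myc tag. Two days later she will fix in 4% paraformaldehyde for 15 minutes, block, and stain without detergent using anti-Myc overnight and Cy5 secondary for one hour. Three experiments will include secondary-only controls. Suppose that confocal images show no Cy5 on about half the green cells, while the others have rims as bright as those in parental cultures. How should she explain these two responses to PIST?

I start with what each colour tells me. Green means that a cell expresses EGFP-PIST, as essentially every cell in the stable clone should. A Cy5 rim means that it took up the cadherin 23 plasmid, expressed it and delivered the protein to the surface. A green cell without a rim could therefore be retaining cadherin 23, or could have none at all, and staining without detergent cannot tell these apart.

Could untransfected cells account for as much as half the culture? That needs a transfection efficiency of about 50%, which is entirely ordinary for calcium phosphate in HEK293 cells. The secondary-only control does not help, because it only measures background. I would expect the parental cultures to contain a similar share of unstained cells, easily overlooked because they have no green signal to draw the eye.

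I also wonder whether PIST varies enough between cells to block delivery in only some. Expression can vary within a clone, but I would then expect intermediate rims that weaken as EGFP gets brighter. Rims that are either absent or at full parental brightness fit plasmid uptake much better.

So I would tell her not to describe two responses to PIST. Most likely, the negative cells were never transfected, and the transfected ones deliver cadherin 23 to the surface with no obvious reduction. To check, she should stain surface Myc, then permeabilise and stain Myc again in a different colour, adding a nuclear stain to count all cells in both lines. She can then compare surface with total signal only in cells expressing cadherin 23. Retention would be supported only if cells with internal Myc and a weak or absent rim were more common in the PIST line than in the parental one.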